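Milling a drug with cyclodextrin is meant to pack it into a readily dissolving complex. I read that a fragile drug can be partly lost instead, probably through heat and shear. Thermal, diffraction and infrared tests may all still suggest success, since none establishes how much intact drug remains. My takeaway is that methods with a common blind spot barely corroborate each other.

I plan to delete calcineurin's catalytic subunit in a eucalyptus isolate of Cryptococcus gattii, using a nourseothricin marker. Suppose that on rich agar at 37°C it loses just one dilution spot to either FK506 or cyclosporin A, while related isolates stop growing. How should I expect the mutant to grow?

My forecast would rest on two treatments with one unmeasured requirement, so both could mislead together. The drugs correspond to the powder tests, and actual inhibition to drug content. Despite different binding partners, both may leave calcineurin working here, making my forecast too mild.

I therefore expect the mutant to lose more than one spot, though I can't say how many. I'll spot two independent mutants beside treated and untreated parent, in fivefold steps, for 48 hours at 24°C and 37°C. Any advantage they keep over other isolates' mutants on agar may disappear in liquid, so I'll also follow triplicate shaken cultures for up to 96 hours.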